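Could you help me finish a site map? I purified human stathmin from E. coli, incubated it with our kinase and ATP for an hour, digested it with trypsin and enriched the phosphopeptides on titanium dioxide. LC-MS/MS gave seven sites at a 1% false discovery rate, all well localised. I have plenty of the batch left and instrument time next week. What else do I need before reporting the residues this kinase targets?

Spend that time on stathmin plus ATP without kinase. Protein from bacteria can yield convincing phosphosites by itself, sometimes half the list, and search scores cannot reveal a phosphate's origin. Laboratories differ in what they find, so measure this in your batch.

1. Set up at least three reactions with kinase and three without. Background comes and goes between runs, so one control is insufficient.
2. Spike equal β-casein into each, then digest, enrich, measure and search them identically. Inject the controls first.
3. Count each site's detections per condition, pooling all peptides that cover it.
4. Extract peak areas from every run, even where the peptide went unidentified. Normalise to β-casein and compare the kinase-to-control ratio with the replicate scatter.

Call a site kinase-dependent if it appears reproducibly with kinase and is absent from controls. A site also found in controls qualifies only once quantification confirms a rise, and an unchanged site cannot be credited. Print the control results beside every residue. For now, describe your seven only as detected.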